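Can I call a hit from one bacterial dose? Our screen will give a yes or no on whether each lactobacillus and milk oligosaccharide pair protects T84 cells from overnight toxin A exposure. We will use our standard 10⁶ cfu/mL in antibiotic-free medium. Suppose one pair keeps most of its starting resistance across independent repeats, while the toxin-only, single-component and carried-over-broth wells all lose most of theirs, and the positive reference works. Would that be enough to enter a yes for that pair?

Yes, that would be enough.

A single inoculum becomes a problem when it gives a negative result. L. rhamnosus with bovine milk oligosaccharides, for example, protects these cells best at a starting 10⁵ cfu/mL and loses the effect above 10⁷. Testing only a heavy load can therefore hide a useful pair, and a tenfold dilution series under challenge is the way to find it.

In the case you describe, the pair protects clearly at the dose you tested. Nothing has been hidden that matters to a yes-or-no call. Your controls show that the toxin damaged the barrier, that the assay could detect protection, and that neither a single component nor stray broth accounts for the result. Another density might work better, but that could not turn this yes into a no.

Report the retained resistance alongside the controls, and state the starting density so that readers know the conditions. Enter the pair as protective at 10⁶ cfu/mL and carry on with the screen, without titrating it.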